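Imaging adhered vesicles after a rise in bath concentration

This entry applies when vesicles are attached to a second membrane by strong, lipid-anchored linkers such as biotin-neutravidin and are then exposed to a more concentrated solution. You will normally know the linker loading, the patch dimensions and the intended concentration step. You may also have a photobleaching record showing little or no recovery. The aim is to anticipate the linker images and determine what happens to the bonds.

1. **Allow for bond movement even if bleached regions never refill.** Recovery measures thermal motion alone. Blisters stretch bonds and propel them much more strongly toward tight contact, so even nearly saturated layers can be displaced intact.

2. **Compare the shock with the opening threshold.** Blistering requires an osmotic pressure jump ΔΠ greater than about c√(k·kBT). Here c denotes bond density, k bond stiffness and kBT thermal energy. For biotin-neutravidin, expect hardly any blisters at 25 mM and up to about half the patch to open at 100–150 mM.

3. **Predict linker-free holes without pronounced rims.** The patch grows mostly by the blister area. If no bonds are lost, the remaining brightness changes by the ratio of initial area to still-adhered area, so displacement need not cause obvious brightening.

4. **Estimate how far inward the holes extend.** Fractional penetration varies as √(D/(RKΔΠ)), for gap solute diffusivity D, patch radius R and membrane water permeability K. Crowding reduces D and tends to spare the centre.

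5. **Estimate their scale.** Size, separation and edge distance vary as √(αz/K), for Darcy water mobility α and gap height z. Dense, short bonds therefore give small, tightly spaced holes, and sparse or long ones give larger holes. Both scalings are theoretical, with qualitative experimental support.

6. **Record lipid and linker separately from the first seconds.** Match holes to membrane domes, then total the background-subtracted linker signal over the adhered area. Constancy favours displacement, while a drop exceeding photobleaching points to breakage. Always run this check, because conservation is documented for relatively few vesicles.

7. **Restrict the interpretation to early fracture.** Within several to tens of minutes, the drive weakens and bonds seem to arrest. Budding, rupture on supported bilayers or healing with long spacers may follow. Blisters in sparse vesicle-vesicle contacts drift and merge. Weak and cytoskeleton-anchored bonds have not been tested.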